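When does a reaction really stop? SpyCatcher and SpyTag are proteins that bond permanently, and people boil them in detergent to fix the result for a gel. Yet stored samples can keep coupling, possibly because SpyCatcher refolds. Every replicate then reads high. Ingredients left together can keep changing, whatever our timetable says.

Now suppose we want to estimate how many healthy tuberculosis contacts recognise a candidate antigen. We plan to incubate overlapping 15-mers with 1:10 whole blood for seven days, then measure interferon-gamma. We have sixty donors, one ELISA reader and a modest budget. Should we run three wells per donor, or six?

Look at the wait before counting wells. Change during a shared delay pushes all replicates the same way, so averaging cannot remove it. The gel sample accumulates product; our culture may lose its stimulus, probably to blood proteases. Six wells could give us a very precise underestimate.

Peptide pools can fall nearly silent over a week in whole blood, and we cannot harvest immediately without changing the assay. So budget for triplicates with low-endotoxin recombinant protein at 5 µg/mL. Laboratories disagree about this effect, so spend the spare wells comparing a known antigen in both formats, overnight and at seven days, in sensitised and unexposed donors. If peptides respond only overnight, keep them for short assays.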